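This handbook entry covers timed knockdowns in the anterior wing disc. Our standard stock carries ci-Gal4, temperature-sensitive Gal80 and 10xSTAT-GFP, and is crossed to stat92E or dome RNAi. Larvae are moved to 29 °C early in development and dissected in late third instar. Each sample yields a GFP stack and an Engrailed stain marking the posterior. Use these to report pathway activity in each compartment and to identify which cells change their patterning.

These images are produced by two simultaneous changes. RNAi makes anterior cells unresponsive, and it also releases the pathway's brake on Unpaired (Upd) expression. The additional secreted Upd drives posterior GFP above normal.

1. Include a dominant-negative Dome cross whenever inhibition must stay local. It sequesters Upd and avoids overstimulating neighbours, though it may block less completely.
2. Shift and image hairpin-free controls in parallel. Divide each compartment's background-corrected GFP by its counterpart in those controls, because an internal posterior baseline overstates knockdown and masks the rise. No standard value exists for that rise.
3. Hybridize for upd across third instar, since strong expression that fails to resolve into five hinge spots identifies the source. Confirm with stat92E mutant pouch clones.
4. Inspect the posterior for reduced mirror and ectopic Nubbin, because untargeted cells can switch fate.
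5. Coexpress the trap with a dome hairpin against the region it lacks. Ectopic wings caused by escaping Upd should disappear.
6. Avoid posterior inhibition as a reciprocal control, because it impairs survival and cycling there.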